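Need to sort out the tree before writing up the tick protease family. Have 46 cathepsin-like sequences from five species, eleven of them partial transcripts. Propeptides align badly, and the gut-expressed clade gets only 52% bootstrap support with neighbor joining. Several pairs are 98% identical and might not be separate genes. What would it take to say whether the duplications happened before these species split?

I need a better supported gene tree reconciled with the species tree. Older duplications should give paralog clades that each span several species, while recent ones should cluster within species.

1. I'll collapse the 98% pairs within species unless genomic evidence shows separate loci.
2. I'll align mature domains with MAFFT L-INS-i, separating unrelated cathepsin classes and adding mite and spider outgroups.
3. I'll run the full-length sequences in IQ-TREE with ModelFinder and 1,000 replicates each of ultrafast bootstrap and SH-aLRT, seeking at least 95 and 80 respectively, then place the eleven partials with EPA-ng.
4. I'll reconcile in Notung or GeneRax, remembering that absence from a transcriptome doesn't establish loss.

If key nodes stay weak, shared synteny is my best fallback. Without that, I'll report the timing as unresolved.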